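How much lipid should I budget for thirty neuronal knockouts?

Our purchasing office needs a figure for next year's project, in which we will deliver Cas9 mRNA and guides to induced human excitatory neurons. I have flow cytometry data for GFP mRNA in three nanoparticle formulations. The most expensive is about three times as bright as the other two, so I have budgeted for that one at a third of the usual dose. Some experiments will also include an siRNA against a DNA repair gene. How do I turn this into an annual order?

Measure editing with all three formulations before committing the money. Both your product choice and your dose reduction assume that GFP performance carries over to a long Cas9 transcript plus a small guide. It may not, and the brightest product could even edit worst. There is no established conversion factor.

Buy small packs and load each with Cas9 mRNA and one modified guide in equal masses. Try 125 ng total RNA per 20,000 neurons in 100 µL, plus your proposed reduced dose, in at least triplicate. Sequence after two weeks and compare mean indel fractions and survival at each dose. Repeat with new particles and another differentiation, letting toxicity and price settle differences within batch variation.

Then calculate RNA needed as wells × the dose that gave adequate editing. Multiply by that formulation's lipid-to-RNA mass ratio, and allow for preparation losses.

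Budget a separate pilot for the siRNA, since it changes the cargo again. Compare against both nontargeting siRNA and particles holding only Cas9 mRNA and guide at equal total RNA. It can beat the former yet lose to the latter.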